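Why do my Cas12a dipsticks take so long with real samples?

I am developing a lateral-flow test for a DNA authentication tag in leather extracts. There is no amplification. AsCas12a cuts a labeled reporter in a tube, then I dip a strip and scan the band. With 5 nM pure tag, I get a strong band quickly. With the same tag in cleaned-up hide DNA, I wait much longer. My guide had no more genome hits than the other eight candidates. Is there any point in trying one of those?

Yes, switching guides could help a good deal. The likely delay occurs in the tube, before the strip is involved. Cas12a stops at places in the hide DNA that have a PAM followed by a match to the guide's seed. Similar hit counts do not mean similar delays, because the time lost at each stop also counts. With decoys equally frequent, slowdowns can range from slight to severalfold.

For all nine guides, read the first eight spacer bases on the PAM side, using the RNA you would order. Note what fraction are A or G, what fraction are G or C, and what fraction are U. The best prospects have roughly five or more purines and, after that, little GC, which in practice means plenty of adenine. The worst prospects are full of pyrimidines, particularly uracil. See whether your current guide is one of those. Only then return to the genome hits, and watch for PAM-adjacent seed matches in abundant repeats.

Compare your current guide with the top three replacements. A single strip cannot show the kinetics, so you will need a time course. Prepare triplicate reactions with 5 nM tag, with and without your usual amount of hide DNA, plus tag-free controls for both. Withdraw and stop aliquots at intervals until the signal levels off. Subtract the control band intensities and estimate the time to half of the plateau. Strips can saturate early, so use a fluorescent reporter for this comparison if your bands do not track cleavage well.

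Calculate r = (half-time with hide DNA) / (half-time without it). Small r means good tolerance, but the guide to put in your kit is the one with the shortest half-time with hide DNA.

The seed preferences are trends from limited work in random DNA, and they do have exceptions. Your time course will show whether they carry over to leather extracts.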